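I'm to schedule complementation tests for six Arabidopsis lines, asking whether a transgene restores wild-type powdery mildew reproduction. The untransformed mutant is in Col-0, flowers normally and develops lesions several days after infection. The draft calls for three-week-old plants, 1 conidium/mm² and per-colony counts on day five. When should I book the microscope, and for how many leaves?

Before booking, I notice that the timetable suits ordinary plants, while this mutant does something late. A test that comes before a system is ready will report that it can't respond. In certain mutant mice, an implantation signal fails on the normal day only because the uterus becomes receptive a day later.

My equivalent of the unready uterus is a leaf that is still alive and feeding the fungus. On day five, mutant, wild type and transformants could all look alike, leaving me no phenotype to complement.

Dose matters too, which the mice couldn't tell me. Heavy inoculation can bring lesions forward, and probably helps expose the resistance that sparse, early counts miss. I'll pilot the mutant at about 100 conidia/mm². If lesions appear around day four, I'll book day seven to count conidiophores per mm² on ten leaves per genotype, each from a separate plant. With both controls, that makes eighty leaves, at five random fields each. I'll keep day five for the sparse comparison, and reserve both slots again for an independent inoculation.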